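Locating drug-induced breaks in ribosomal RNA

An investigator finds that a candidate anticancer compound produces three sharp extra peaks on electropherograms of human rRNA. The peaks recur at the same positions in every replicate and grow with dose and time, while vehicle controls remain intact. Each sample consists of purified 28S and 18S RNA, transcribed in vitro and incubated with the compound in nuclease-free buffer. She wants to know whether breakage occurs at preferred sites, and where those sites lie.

Most workers would first size the fragments and map their ends, and that is the right course here. Sharp bands call for a detour when they come from drug-treated cultures. Clean cells typically give diffuse fragments after chemotherapy, and Mycoplasma infection can substitute discrete ones, so such cultures need a PCR test before interpretation. This RNA, however, was made and treated in a tube. There were no cells to infect, and the peaks can reasonably be read as preferential breakage.

Incubate each transcript separately with the compound to learn which one yields the fragments. Size the products against an RNA ladder on a denaturing gel, then use northern probes for both ends of the parent molecule to place the breaks approximately. Locate them precisely by primer extension beside a sequencing ladder. Include vehicle-treated RNA, because reverse transcriptase also stops at stable structures.

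Accept sites whose signals rise with exposure and agree with the fragment lengths. The conclusion applies to purified RNA, and whether the same breaks occur in cells requires a separate experiment.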